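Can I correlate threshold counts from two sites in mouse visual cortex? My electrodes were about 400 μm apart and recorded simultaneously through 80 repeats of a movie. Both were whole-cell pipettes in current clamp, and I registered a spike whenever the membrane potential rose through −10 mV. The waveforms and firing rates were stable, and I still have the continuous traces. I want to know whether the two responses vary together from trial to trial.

Count each cell's spikes in the same movie window on every repeat, then take the Pearson correlation across repeats, with a confidence interval.

Threshold counts need more care on extracellular arrays, where spikes are small and shared background can carry several channels across threshold together. There you would whiten across channels before detection. Your whole-cell spikes rise tens of millivolts, far beyond any extracellular background, so each crossing is an action potential from the patched cell. Your detection is fine as it stands.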